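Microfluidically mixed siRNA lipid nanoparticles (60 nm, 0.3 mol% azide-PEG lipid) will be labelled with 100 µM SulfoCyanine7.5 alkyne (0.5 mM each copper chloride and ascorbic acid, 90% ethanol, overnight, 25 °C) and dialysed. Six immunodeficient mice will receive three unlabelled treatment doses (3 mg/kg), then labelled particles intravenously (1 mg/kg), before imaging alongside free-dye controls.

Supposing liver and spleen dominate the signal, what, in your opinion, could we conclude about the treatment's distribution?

Let's draw what happens to a particle on its way to the mouse. We start with lipids and siRNA held together by hydrophobic and electrostatic interactions, with nothing crosslinked. We might worry that attaching dye swells or aggregates it, but a water-soluble dye on at most 0.3 mol% of the lipid is a small change, unlikely to redirect the particle by itself.

Now we write down the solvent, which is 90% ethanol, overnight. Ethanol is what we dissolve these lipids in before microfluidic mixing, so at that concentration we should expect the particles to come apart, with the siRNA released or precipitated. The click reaction can still work. Dialysis will then let the lipids reassemble, but slowly and without the controlled mixing that gave us 60 nm. We will probably get larger, more varied particles with altered siRNA loading. Liver and spleen readily clear such material, and because intact nanoparticles also go there, the image would look convincing either way. The free-dye control cannot reveal this problem.

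We should also mark where the dye sits. It is on a PEG lipid, which, if its anchor is short, can transfer to lipoproteins within hours. Even a well-preserved particle could therefore part company with its label.

So we could conclude only that dye-labelled lipid from the reprocessed preparation accumulates in liver and spleen. The treatment may well go there too, but this experiment would not establish that, or show how much reaches other tissues. We should click the dye onto the PEG lipid first, purify it and formulate normally, or label intact particles with a copper-free DBCO dye in aqueous buffer. We would then confirm that size, polydispersity and encapsulation match the treatment batch, and measure siRNA in tissues to see whether the cargo follows the fluorescence.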